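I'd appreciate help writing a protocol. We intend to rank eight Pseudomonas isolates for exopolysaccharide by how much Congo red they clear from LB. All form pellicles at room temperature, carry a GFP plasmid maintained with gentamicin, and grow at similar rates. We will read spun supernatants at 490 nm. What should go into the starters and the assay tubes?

You'll be inferring uptake from what goes missing, which overestimates it whenever there is another exit. In hydroponics, much of the manganese leaving the solution can bypass the plants entirely, possibly by precipitating, yet still be counted as absorbed.

Your selection could open such an exit. Gentamicin can precipitate Congo red, sending it into the pellet with the cells. Poor producers would look better than they are, and your ranking could be distorted.

Put gentamicin in the starters, but in nothing that contains dye. Pellet the overnights, resuspend in antibiotic-free LB, and inoculate at OD600 0.05 into LB with 40 µg/mL Congo red. Alongside them, incubate a dye-free culture of each isolate and a cell-free dye reference, also without gentamicin.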